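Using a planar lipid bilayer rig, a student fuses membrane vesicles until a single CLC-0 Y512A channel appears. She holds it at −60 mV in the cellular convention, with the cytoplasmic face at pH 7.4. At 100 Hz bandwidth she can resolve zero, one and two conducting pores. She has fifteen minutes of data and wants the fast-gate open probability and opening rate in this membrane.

Exclude zero-current events longer than five fast closed-time constants before calculating anything.

**Why is trimming visible gaps inadequate?** Y512A's slow gate still shuts frequently, and closures below 200 ms can resemble fast ones, lowering both estimates.

**How does she choose the threshold?** She fits the early straight segment of the semilogarithmic cumulative zero-current dwell distribution. A 10 ms constant gives 50 ms, but she must measure her bilayer's own value.

**What exactly gets discarded?** Each longer event loses its entire duration and both bordering transitions. Slow closures as short as fast ones unavoidably remain.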